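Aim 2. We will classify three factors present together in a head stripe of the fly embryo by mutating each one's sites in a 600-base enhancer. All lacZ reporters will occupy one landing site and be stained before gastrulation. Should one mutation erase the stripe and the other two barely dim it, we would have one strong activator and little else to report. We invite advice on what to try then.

Review. Position effects are the customary objection, but the shared landing site disposes of them. My concern is that each part is judged only while all the others remain. Removing one part can release another, so the result reflects what was let loose as well as what was lost. In the adhesion protein talin, deleting a real binding domain can increase the amount of partner captured, possibly because the protein opens and exposes other sites.

Here, the erased stripe could reflect a released repressor. The applicants would then credit an activator that may not exist, and dismiss the sites that actually silence the enhancer.

Sites needed for expression may serve to block a repressor, whose own sites look inert or faintly activating while it is blocked. The next step should therefore be two double mutants, combining the erasing mutation with each mild one. Stain them alongside the wild type and singles in one batch, normalized to a co-stained reference. If a mutation that does little alone restores the erased stripe, infer counter-repression. If neither does, activation remains plausible, though an untested repressor is still possible. Depleting the supposed activator won't help, since both explanations predict loss. No roles should be assigned until the doubles are scored.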